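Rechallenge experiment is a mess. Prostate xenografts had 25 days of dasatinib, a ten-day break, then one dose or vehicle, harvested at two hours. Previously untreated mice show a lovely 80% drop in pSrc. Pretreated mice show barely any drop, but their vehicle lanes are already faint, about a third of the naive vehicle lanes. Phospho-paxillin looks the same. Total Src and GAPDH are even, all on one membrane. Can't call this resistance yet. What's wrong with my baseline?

Probably nothing is wrong with it. After weeks of dasatinib, phosphorylation of Src and its substrates can stay low for one to three weeks, so a ten-day break needn't reset the baseline. That's my best bet here, since paxillin agrees and your totals are even. It leaves little room for a drop. If naive vehicle is 100, dasatinib takes it to 20, while your pretreated tumors start around 33. Reaching the same floor would be hard to see in faint bands.

Why suppression lasts is uncertain, but I'd consider these causes:

- The tumors have adapted or been selected into a lasting low-Src state. Blot p130Cas Y410 and FAK Y576/577 to confirm that the pathway is down, with pERK, pAKT and pSTAT3 to look for alternative signaling. Preserved signals there also argue against general phosphate loss during harvest.
- The tissue has changed. More stroma or necrosis can lower phosphosignal without shifting GAPDH. Check H&E, Ki-67 and pSrc staining, and use viable regions for new lysates.
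- Drug is still present. Dasatinib's plasma half-life of a few hours doesn't rule out retention in a chronically treated tumor. Check the logs for a dosing error, then run LC-MS on tumor from the pretreated vehicle group, with an acutely dosed tumor as a positive control.

First, rerun your existing lysates beside a twofold dilution series of naive vehicle lysate, down to one sixteenth. That shows whether you can distinguish 33 from 20. Plot pSrc over total Src for all four groups on one scale, since normalizing each to its own vehicle hides the baseline difference. If the bands are below the linear range, immunoprecipitate Src and blot for pY416, which also removes signal from other family members.

You're right to hold off on resistance. Failure to inhibit the target should leave pSrc high on drug, whereas growth with low pSrc suggests reduced dependence on Src. Check your growth curves during the break. Next time, collect at the end of dosing and after roughly 3, 10 and 21 days off, with matched controls, and keep one arm on renewed dosing to test growth directly. Add a later collection if tumor size allows, since signaling may still be low at 21 days.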